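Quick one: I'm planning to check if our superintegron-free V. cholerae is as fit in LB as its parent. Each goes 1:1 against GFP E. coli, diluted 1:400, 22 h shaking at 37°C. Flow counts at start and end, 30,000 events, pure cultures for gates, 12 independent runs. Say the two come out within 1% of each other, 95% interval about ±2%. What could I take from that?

Competing both strains against the same GFP E. coli makes the reference a shared yardstick, so any cost of GFP or general difference between the species largely cancels. A 1:400 dilution allows about 8.6 population doublings, and the 22 hours cover lag, growth and some stationary phase. With 30,000 events, counting error near a 1:1 ratio is only about 0.3 percentage points, so the stated precision is plausible.

One possible concern is that deleting the whole superintegron removes both costly and beneficial cassettes, whose effects could cancel. Large opposing effects would have to balance quite closely to give this result, whereas most cassettes lie far from the array's promoter and are weakly expressed or serve functions unlikely to matter in LB. More importantly, the question is whether the deletion strain is as fit as its parent, and the net effect is exactly what answers that. Cancellation would matter only for a claim that each cassette is neutral.

Another is that V. cholerae could kill E. coli through type VI secretion, making the assay partly a measure of antagonism. That requires sustained cell contact, which shaken broth provides poorly, and the system is largely inactive in the usual pandemic laboratory strains under these conditions. It is unlikely to distort the comparison.

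The result would support the conclusion that removing the superintegron has no detectable net effect on competitive fitness in LB at 37°C over this growth cycle. Provided the interval describes the difference between strains, it argues against a cost or benefit larger than about 2 to 3%, depending on the point estimate. A 1% deficit, for example, would give limits of roughly −3% to +1%. The strain can reasonably be called as fit as its parent within that margin, while smaller effects and performance in other environments remain open.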